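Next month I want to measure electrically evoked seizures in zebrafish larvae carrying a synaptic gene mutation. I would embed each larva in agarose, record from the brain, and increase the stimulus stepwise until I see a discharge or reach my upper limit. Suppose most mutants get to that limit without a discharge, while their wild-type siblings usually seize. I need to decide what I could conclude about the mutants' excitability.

If each animal has a fixed threshold, the fraction responding by the top stimulus should not depend on where I start. My supposed result would show high thresholds only if that assumption held.

I know of a warning from adult Drosophila. Few flies with neuronal AP-2µ knockdown seize on steps from 5 to 30 V, whereas most seize on steps from 20 to 30 V. Some other genotypes hardly change. The schedule probably accounts for this, with weak trains, mounted time and monitoring pulses all increasing together. For my fish, it is a risk to check.

I therefore need two series with the same ceiling, one complete and one omitting the lower steps. I will choose intensities suited to larvae and keep the rests identical. Fresh mutants and siblings will each be randomized between the series on the same days, since agreement in siblings would not vouch for mutants.

Then I will compare the proportions seizing by the ceiling. If the series agree and mutants seize less on both, I will report resistance over that range. If starting higher brings out more seizures, I will report schedule dependence and leave the low-start non-responders without threshold values.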